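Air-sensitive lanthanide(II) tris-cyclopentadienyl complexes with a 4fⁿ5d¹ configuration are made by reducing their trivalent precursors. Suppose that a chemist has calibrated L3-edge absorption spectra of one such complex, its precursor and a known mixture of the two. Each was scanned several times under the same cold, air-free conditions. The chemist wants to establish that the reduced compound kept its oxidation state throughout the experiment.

Question 1. Which part of the spectrum best answers this?

Answer. The rising edge does, because the trivalent complex has a faint shoulder there that the 4fⁿ5d¹ complex lacks. The main peak is a poor guide by itself. A 5d electron affects the core so little that the peak typically shifts down by just 0.2–1 eV, or about 2 eV for lutetium.

Question 2. How is such a faint feature turned into a usable test?

Answer. Normalize each spectrum and differentiate it twice with respect to energy, keeping the grid and light smoothing identical. The shoulder becomes a separate minimum 2–3 eV below the precursor's absorption maximum. Expect a shallower minimum in the mixture. When both show it, its absence from equally clean sample scans, first to last, indicates a predominantly divalent compound.

Question 3. How far can that conclusion be taken?

Answer. It is qualitative unless calibrated with a series of mixtures. The evidence comes from one ligand family, so other ligands need validation with known samples. The test does not apply to Sm(II), Tm(II) or Yb(II), which gain a 4f electron and retain the shoulder.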